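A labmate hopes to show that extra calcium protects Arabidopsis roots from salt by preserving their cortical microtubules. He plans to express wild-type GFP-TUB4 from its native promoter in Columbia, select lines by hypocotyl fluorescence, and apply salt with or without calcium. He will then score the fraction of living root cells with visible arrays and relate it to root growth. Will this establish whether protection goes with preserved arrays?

No. This fusion labels shoot microtubules but is cytosolic in roots, so even untreated cells would score as having lost their arrays. Any preservation by calcium would be hidden, and the hypocotyl screen would give no warning.

Rebuild the reporter as GFP-TUB4 T166A, with an N-terminal tag and the TUB4 promoter, which labels root arrays strongly. Confirm filaments in untreated roots, compare elongation and twisting with untransformed Columbia, and check any disassembly rates with an independent marker. Start the salt treatments once that line is validated.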